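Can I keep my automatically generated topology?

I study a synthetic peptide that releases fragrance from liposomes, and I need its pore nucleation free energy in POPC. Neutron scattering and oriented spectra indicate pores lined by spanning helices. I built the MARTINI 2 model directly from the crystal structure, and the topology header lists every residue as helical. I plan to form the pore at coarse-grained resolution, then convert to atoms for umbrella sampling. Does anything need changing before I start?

You can keep it. Crystal-derived assignments cause trouble when they put a turn into a peptide that spans the pore as a helix. That hinge can trap U shapes, which persist after conversion and inflate an apparently converged free energy by tens of kJ/mol. Your header shows a continuous helix, so there is no hinge to remove. Carry on as planned.

1. Define ξ as the smoothed fraction of slices in a transmembrane cylinder that contain water or phosphates. Make the slices 0.2 nm thick in MARTINI and 0.1 nm thick atomistically, with their number chosen so that flat, bare POPC gives ξ ≈ 0.2.
2. Let the peptides adsorb on one leaflet, then pull to ξ = 0.7 over 50 ns with a force constant of 30,000 kJ/mol.
3. Stay there for 5 µs. If no peptide lines the defect, start again with the target raised by 0.025.
4. Move to ξ = 1 in increments of about 0.1, spending 500 ns at each.
5. Take windows every 0.05 up to 0.7 and every 0.025 above it. Equilibrate each for 500 ns, then backmap.
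6. Simulate each atomistic window for about 50 ns, using 5,000 kJ/mol up to 0.7 and 10,000 kJ/mol above it. Drop the first 10 ns and apply weighted histogram analysis.
7. Perform the whole preparation for three replicas and a peptide-free control.

This protocol has a narrow evidence base and has had mixed success elsewhere, so confirm that it behaves in your system. Tally spanning and U-shaped peptides on both sides of the conversion, make sure tilt angles settle, and look for the profile to flatten where peptides begin lining the pore.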